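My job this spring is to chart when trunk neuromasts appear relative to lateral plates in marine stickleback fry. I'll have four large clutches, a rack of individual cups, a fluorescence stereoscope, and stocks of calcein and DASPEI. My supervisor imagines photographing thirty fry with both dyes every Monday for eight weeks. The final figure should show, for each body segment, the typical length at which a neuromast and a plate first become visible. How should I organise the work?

The usual plan would be to put the same thirty fry through both dyes each week, and its weakness is the DASPEI. Calcein can be repeated, but repeated DASPEI makes neuromast labelling unreliable in growing sticklebacks. The evidence is only anecdotal and labs don't all get the same result. Still, if a neuromast failed to label, I could date its arrival too late and get the order wrong.

The main change is to give each fish in my chart DASPEI just once.

1. I'll house one cohort individually and follow its plates weekly with 0.2% calcein in zebrafish embryo medium for 10 minutes. These fry get no DASPEI.
2. I'll take other fry across the whole size range and give them the same calcein stain. One to two days later, they get 0.025% DASPEI in embryo medium for 15 minutes.
3. I'll measure each double-stained fish, score both structures in every segment, and never stain it again.
4. I'll confirm that earlier plates stay identifiable in the weekly cohort, and that both structures are distinct at every size in the double-stained series.
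5. Alongside this, I'll give a pilot group DASPEI on all eight Mondays. Each time, I'll compare counts and brightness with those of stage-matched siblings meeting the dye for the first time. Handling, anaesthesia and imaging will be the same.

If only the pilot fish decline, I'll keep to single staining. If both groups decline, I'll examine stage, handling and the dye before continuing. If both label well and agree throughout, restaining is reasonable for later work.

This design is workable, though I can't claim it beats every alternative. It uses more fry and gives no individual neuromast histories. With four clutches and a figure about typical lengths, I can accept both costs, so I'll set up the two groups and the pilot together.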